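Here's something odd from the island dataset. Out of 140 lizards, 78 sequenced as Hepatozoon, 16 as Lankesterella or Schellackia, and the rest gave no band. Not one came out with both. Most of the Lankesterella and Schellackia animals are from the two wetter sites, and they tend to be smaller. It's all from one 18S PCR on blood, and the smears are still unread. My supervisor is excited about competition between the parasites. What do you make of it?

I'd suspect the assay first. Did you use HepF300/HepR900? Though designed for Hepatozoon, they can favour Lankesterella and Schellackia in coinfections, giving a clean trace that hides Hepatozoon. Other primers may differ. Score those 16 as Hepatozoon undetermined, since independence would predict about ten carrying both.

1. Read the smears blind, starting with the 16, looking for Hepatozoon gamonts alongside sporozoites. Recheck the chromatograms for minor peaks too. Neither check can exclude coinfection.
2. Retest the 16 with hemogregarine-specific primers, such as the HEMO pair, or melt-curve qPCR. Then screen all 140 with separate PCRs specific to each group. The bias's strength is uncertain, so include artificial mixtures to check that the minority parasite is detectable. If specific primers fail, try deep amplicon sequencing.
3. Test the association accounting for site and body size, since different vectors or host ages could separate the parasites without competition.

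If coinfections remain scarce within sites, competition becomes worth pursuing, though 16 animals will give limited power.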